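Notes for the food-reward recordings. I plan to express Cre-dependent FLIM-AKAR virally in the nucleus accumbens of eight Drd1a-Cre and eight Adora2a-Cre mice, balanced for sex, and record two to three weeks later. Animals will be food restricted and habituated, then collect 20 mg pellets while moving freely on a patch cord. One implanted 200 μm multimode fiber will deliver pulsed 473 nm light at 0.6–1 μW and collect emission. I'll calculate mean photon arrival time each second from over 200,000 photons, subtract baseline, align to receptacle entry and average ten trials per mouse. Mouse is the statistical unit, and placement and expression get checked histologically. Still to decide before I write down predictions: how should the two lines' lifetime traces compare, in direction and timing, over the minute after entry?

Let's start with the sign of the sensor. When PKA phosphorylates FLIM-AKAR, FRET increases and the donor lifetime shortens, so more net PKA activity means a downward trace. A pellet gives a hungry mouse a burst of accumbens dopamine. D1 receptors stimulate adenylyl cyclase, whereas D2 receptors in the Adora2a cells inhibit it. Basal dopamine already engages that inhibition, so we have limited room to lower PKA activity further in those cells.

Could feeding shift the lifetime without any phosphorylation? Bending the patch cord mainly changes how many photons we collect, which leaves their mean arrival time essentially unchanged. The more plausible route is a change in the mixture of sensor light and tissue or fiber autofluorescence. As a rough example, if background supplies 10% of photons and differs in lifetime by 1 ns, a 2% change in relative sensor brightness shifts our mean by about 2 ps. We expect a biological response of roughly tens of picoseconds, so we would need poor expression or a much larger disturbance to mimic it. Such an artifact should also look similar in both lines at comparable brightness.

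We should also check that we can resolve the response. With 200,000 photons, shot noise is roughly 4 ps per second, falling to 1–2 ps over ten trials, which is adequate.

So we predict that lifetime in Drd1a-Cre mice will start falling within a few seconds of entry, reach its minimum at roughly 10–30 seconds, and recover much of the way by about a minute. It outlasts the dopamine burst because cAMP clearance and dephosphorylation take time. In Adora2a-Cre mice, we expect a much smaller change, probably a slight lifetime increase that may be hard to distinguish from flat. We should not expect an equal mirror image, since those cells respond most strongly to dopamine dips.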